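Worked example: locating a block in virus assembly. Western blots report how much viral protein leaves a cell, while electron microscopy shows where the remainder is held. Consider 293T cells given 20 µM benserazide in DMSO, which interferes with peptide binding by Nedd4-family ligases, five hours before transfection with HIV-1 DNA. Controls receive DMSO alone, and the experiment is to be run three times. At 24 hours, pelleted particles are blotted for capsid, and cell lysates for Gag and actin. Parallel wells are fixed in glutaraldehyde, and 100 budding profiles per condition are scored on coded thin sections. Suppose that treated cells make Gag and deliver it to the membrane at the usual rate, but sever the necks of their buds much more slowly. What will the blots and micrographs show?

The pellet blot responds to capsid that has left the cells in sedimentable material, the lysate blot to Gag that remains, and the micrographs to the stages at which buds spend their time. If Gag arrives normally but necks are cut slowly, nearly complete buds must accumulate at the membrane while fewer particles escape.

General toxicity could also lower pelleted capsid. To explain a large fall, however, it would have to reduce the number of productive cells or their supply of Gag, and synthesis and delivery are stipulated to be normal. Poisoned cells without a scission defect would typically show less Gag, perhaps less actin, and no enrichment of stalked buds, so the planned readouts distinguish this alternative.

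A slower step could also be hidden if the backlog grew until release caught up with synthesis. That would require the delay to be short relative to the period of Gag production. With expression still building over the first 24 hours and scission much slower, cumulative release should remain depressed, and the backlog would be visible in either case.

The blots should therefore show less pelleted capsid, normal or increased cellular Gag and unchanged actin, giving a lower ratio of released to total Gag. Incompletely cleaved intermediates such as p41 and p25 may increase. The micrographs should show a larger share of nearly spherical buds with immature Gag shells, still attached by thin stalks, and relatively few free mature virions. This locates the block at scission, although it does not establish that a Nedd4-family ligase is the responsible target.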